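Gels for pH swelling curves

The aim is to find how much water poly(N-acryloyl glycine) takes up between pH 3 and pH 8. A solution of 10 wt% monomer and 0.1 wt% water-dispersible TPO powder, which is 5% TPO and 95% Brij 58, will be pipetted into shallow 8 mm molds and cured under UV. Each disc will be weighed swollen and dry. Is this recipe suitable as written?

Yes. This much powder ruins size uniformity when 25 wt% monomer is broken into droplets in a coaxial microfluidic device. Here the molds set the dimensions, so that concern does not apply.

1. Keep the powder at 0.1 wt%, because it roughly halves the gel time of thin 10 wt% layers relative to low loadings.
2. Fill the molds equally and irradiate until set, so that the discs are comparable.
3. Wash out residual monomer and surfactant, which would distort the weights.
4. Equilibrate in each buffer and report swollen mass divided by dry mass.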